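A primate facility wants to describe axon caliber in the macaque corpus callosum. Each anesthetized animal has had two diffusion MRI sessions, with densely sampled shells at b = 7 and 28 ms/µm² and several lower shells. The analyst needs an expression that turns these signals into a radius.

The natural first attempt is to average over directions, fit a radius and confirm that it repeats. However, signal from other cells repeats too, so we need a second prediction from the model.

At high b, extracellular signal is negligible. For pulse duration δ ≫ r²/D₀, a cylinder at angle θ to a gradient of amplitude G gives approximately

S ∝ exp(−κr⁴)·exp(−bD∥cos²θ),

where κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio and D₀ ≈ 2.5 µm²/ms. The lower shells supply the parallel diffusivity D∥.

Projecting onto spherical harmonics of orders zero and two gives the spherical mean and variance:

SM ∝ exp(−κr⁴)/√b,

SV ∝ exp(−κr⁴)(2bD∥ − 3)/b^(3/2).

Thus y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3) decay identically, and both must give the same r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

Compare them using callosal segments averaged to SNR near 100. Round somas vanish from SV, but simulated glial processes survive and enlarge both estimates, usually SM more. If an offset survives plausible diffusivities, report two effective MR radii. Glia are then a possible, unproven explanation.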